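A brain scan divided into 25 overlapping networks can look more densely connected than the same scan divided into 100. The coarse description probably merges separate signals and so creates false links.

Remembered dot positions drift towards certain regions of a picture. A model allowed too few attracting points merges neighbouring regions and puts them in the wrong places. In each case, choosing the count beforehand bends the remaining estimates.

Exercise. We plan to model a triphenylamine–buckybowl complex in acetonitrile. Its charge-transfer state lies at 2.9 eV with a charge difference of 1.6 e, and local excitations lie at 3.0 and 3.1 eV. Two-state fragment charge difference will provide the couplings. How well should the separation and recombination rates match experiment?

Solution. Two states is another count chosen beforehand, and the coupling is exposed just as the links and positions were. Excluded states probably leak into the off-diagonal charge difference, which is multiplied by the gap. Recombination has much the largest gap, so it may be predicted far too fast.

The sizes cannot be deduced by analogy. Recombination couplings can be 30- to 100-fold too large, making rates a thousand to ten thousand times too high, while separation couplings shift up to threefold either way. Neither a distant ground state nor fair purity prevents this.

Because laboratories report mixed results, check this complex. Diagonalize the charge-difference matrix for the ground and all low-lying excited states, transform the Hamiltonian, and rediagonalize its neutral and charge-transfer blocks. Extend the set until the couplings between blocks converge, then compare both sets of rates with experiment.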